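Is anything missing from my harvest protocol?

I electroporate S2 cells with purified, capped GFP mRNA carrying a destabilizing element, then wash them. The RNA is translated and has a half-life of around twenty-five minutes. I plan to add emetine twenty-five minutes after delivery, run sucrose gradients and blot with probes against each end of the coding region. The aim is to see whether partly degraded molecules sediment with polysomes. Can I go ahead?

Yes, go ahead. An extra step helps when cells keep transcribing the reporter, because fresh full-length copies overwhelm the fragments. In that case, you would block transcription for about one half-life before adding emetine.

Your reporter arrived as a single dose of RNA, and the cells have no gene from which to replace it. Actinomycin D would therefore have no reporter synthesis to stop. Add emetine at 100 µg/mL when planned, harvest ten minutes later, and look in the polysome fractions for shorter species that only the 3′ probe detects.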